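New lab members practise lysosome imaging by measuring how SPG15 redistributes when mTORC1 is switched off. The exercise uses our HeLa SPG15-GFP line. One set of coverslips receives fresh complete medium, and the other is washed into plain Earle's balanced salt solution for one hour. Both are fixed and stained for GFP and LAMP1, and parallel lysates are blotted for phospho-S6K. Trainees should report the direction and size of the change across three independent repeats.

Switching off mTORC1 needs special interpretation when it is done with Torin1 or rapamycin. Those drugs trap the kinase on lysosomes and, within an hour, send AP-5/SPG11/SPG15 below its fed level, possibly through competition. This exercise uses starvation alone, which releases mTORC1. The usual expectation of increased recruitment therefore applies, and the two-condition comparison is sufficient.

1. Check that phospho-S6K falls in the starved lysate. This confirms that the medium change worked. If it stays high, repeat with more thorough washing, because leftover amino acids can sustain signalling.

2. Inspect the fed coverslip for faint puncta. The GFP antibody amplifies a weak signal, and you need a measurable baseline to calculate a meaningful ratio.

3. Choose fields in the LAMP1 channel and acquire both conditions with identical settings. This avoids selecting cells for their response. Set the exposure on a starved sample so that the strongest puncta do not saturate.

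4. Apply the same detection threshold to every image and count GFP puncta that overlap LAMP1 in each cell. Adjusting thresholds between conditions can create or hide a difference. Use counts because general brightness does not tell you how much protein is on lysosomes.

5. Keep all healthy cells in the analysis, including those without puncta. Dropping zeros would tend to inflate the fed mean and shrink the apparent response.

6. Divide the starved mean by the fed mean within each repeat. Pairing the samples limits the influence of day-to-day staining differences. Report all three ratios with their average and spread, since the repeat is the independent unit.

7. Read ratios consistently above 1 as starvation-induced recruitment of SPG15 to lysosomes. If you see no increase, check the washes, staining and cell health first. No further treatment arms are needed to answer this question.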